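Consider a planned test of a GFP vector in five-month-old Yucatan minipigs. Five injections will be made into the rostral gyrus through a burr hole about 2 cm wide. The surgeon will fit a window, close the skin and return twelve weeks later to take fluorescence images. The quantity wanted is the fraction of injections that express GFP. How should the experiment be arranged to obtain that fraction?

A site appears bright only if it expresses and light can reach it and return. Thus:

Fraction seen = fraction expressing × fraction of expressing sites in clear view.

Simply counting bright spots assumes that the last term is one. In young minipigs reopened after 1–3.5 months, however, lateral sites end up under bone while medial sites stay visible. Injections spread across the hole can therefore underestimate expression. The skull might shift relative to the brain as it grows, or healing might narrow the hole. The cause is unsettled, and observations are too limited to supply a correction factor. The last term must instead be brought to one surgically.

First, and most important, place the injections toward the midline side, avoiding the sagittal sinus and cortical vessels. Because no safe margin is known, map every site against those vessels so that it can be found without fluorescence.

Second, preserve access with a revisable window that stops dura adhering to cortex. Make room by tilting the table 30–45 degrees head-up and lowering end-tidal CO2 to 33–35 mmHg. Insert a flat, rimless PDMS disk at least 5–10 mm under the dura and glue it to the dura. A separate polypropylene ring in the hole reduces ingrowth and eases reopening, but cannot be relied on to prevent burial. Disk placement risks torn veins and later rebleeding, so confirm that bleeding has stopped before closing.

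Third, locate all five sites from the map at reopening. For any under bone, extend the hole, resecure the window and then check fluorescence.

Fourth, an exposed dark site cannot be explained by burial. Look for an opaque membrane, which sometimes forms beneath the window. If one is present, remove it and fit a new window.

With every site in clear view, the last term is one. Only then divide the fluorescent sites by the injected sites and report that fraction.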